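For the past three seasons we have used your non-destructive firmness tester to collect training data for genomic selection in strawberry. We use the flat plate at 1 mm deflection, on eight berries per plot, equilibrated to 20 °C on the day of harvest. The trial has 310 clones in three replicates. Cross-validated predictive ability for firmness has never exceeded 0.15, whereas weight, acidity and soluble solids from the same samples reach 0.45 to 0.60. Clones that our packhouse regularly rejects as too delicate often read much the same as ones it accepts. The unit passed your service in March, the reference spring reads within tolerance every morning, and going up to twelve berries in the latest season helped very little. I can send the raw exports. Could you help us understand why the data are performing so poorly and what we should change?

The likeliest explanation is that our 1 mm flat plate test is poorly suited to the trait you need. Your spring checks indicate that the unit is working, but such a shallow squeeze on a strawberry probably blends skin and flesh with curvature, raised achenes, seating and turgor. Packhouse damage depends more on the force at which skin and flesh fail, which this test never reaches. Your other traits suggest that the genotypes and sample identities are sound, and the small gain from twelve berries argues against sampling more.

I would switch to separate hand scores for skin and flesh, which can capture much more genetic signal than compression. Train assessors together on two nine-point scales, using a thumb rub for skin (very fragile to very strong) and a gentle squeeze for flesh (very soft to very firm). Analyse each separately, with assessor and picking date as random effects. Keep your eight berries at 20 °C, weighing first and juicing afterwards so that you need no extra fruit.

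Hand scores may struggle among uniformly firm clones, so also try destructive puncture, using a texture analyser or motorised force gauge. Start with a 3 mm flat probe at 1 to 2 mm/s to a depth of 6 mm, on two opposite sides of each berry. Save the full curves to examine initial rupture and flesh resistance separately.

Before changing the whole trial, take ten clones the packhouse rejects and ten it accepts. Over two or three picks, compress every berry, then score half and puncture half. Adopt whichever methods clearly separate the groups and rank clones consistently. If hand scores pass, keep both as primary traits unless an instrument matches their heritability and predictive ability in the full trial. Ask what "too delicate" means, too. If it means scuffing and leakage, a standard shake in punnets, scored after two days of cold storage, may be the better training trait, so include that on separate fruit.

Please do send the exports, with picking dates, berry sizes and packhouse verdicts. Two lesser possibilities are worth checking. If date or size effects are masking clone differences, adjusting for them should raise heritability and could rescue some of your data. If heritability is already good, I would look at the prediction model and validation groups, although that would not explain the packhouse mismatch.

Keep the three existing seasons as a separate trait, and include them in a multi-trait model only if they prove genetically correlated with the new measurements.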